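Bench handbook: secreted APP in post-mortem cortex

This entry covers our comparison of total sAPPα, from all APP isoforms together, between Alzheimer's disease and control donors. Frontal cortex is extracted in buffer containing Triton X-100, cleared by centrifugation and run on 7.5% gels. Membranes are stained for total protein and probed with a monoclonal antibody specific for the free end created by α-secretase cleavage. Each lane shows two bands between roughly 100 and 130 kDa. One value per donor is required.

1. Measure both bands together and report their sum as total sAPPα. The antibody requires the α-cleaved end, so both belong in the answer. The lower band derives from APP695 and the upper from APP751 and APP770. Dropping either would discard part of the target.

Summing causes trouble when cortex is probed with anti-KPI. That antibody can detect an unidentified band near 100 kDa, possibly immature APP or APLP2, and it also binds full-length APP. Our antibody recognises an end that uncleaved APP does not expose, so no band exclusion or extra co-probing is needed here, even with Triton in the buffer.

2. Use an unsaturated scan, with loading inside the linear range established from a dilution series of pooled extract. Otherwise, strong lanes will be underestimated and differences will shrink.

3. Apply the same box to every lane, making it tall enough to contain the whole doublet. A constant area keeps measurements comparable, and it does not matter if the two bands touch.

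4. Subtract local background taken from a clear area above or below the doublet. A background region that overlaps a band would remove real signal.

5. Divide the corrected intensity by that lane's total-protein signal. This compensates for uneven loading and transfer.

6. Divide again by the corresponding value for a pooled reference run on the same membrane. Spread patients and controls across gels, so that differences between membranes cannot pass for an effect of disease.

7. Keep diagnoses hidden until the boxes and any exclusions for bubbles or failed transfer are final. This prevents expectations from influencing the measurements.

8. Average technical replicates and compare the groups using one value per donor, because donors are the independent units. Give the difference in relative sAPPα with its confidence interval.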